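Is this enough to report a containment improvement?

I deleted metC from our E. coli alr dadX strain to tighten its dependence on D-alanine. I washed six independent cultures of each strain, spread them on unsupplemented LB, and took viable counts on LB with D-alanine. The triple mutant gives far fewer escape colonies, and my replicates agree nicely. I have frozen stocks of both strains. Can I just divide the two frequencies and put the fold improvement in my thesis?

**Best answer:** First repeat the comparison on osmoprotective agar. A cell that has only partly regained its D-alanine supply probably builds a weak wall and bursts on LB before you can count it. Protection can reveal around ten times as many escapees, and the advantage of deleting metC can shrink or disappear. Your replicates would agree either way, since they all share the bias.

1. Autoclave 75 g/L brain-heart infusion with 20 g/L agar. Separately autoclave 200 g/L sucrose with 10 mM magnesium sulfate, then combine equal volumes.
2. Pour this and LB, each with and without 200 µg/mL D-alanine.
3. Spread every washed, independent culture of both strains on all four plate types, diluting for the supplemented ones. Keep them at 37°C until counts stop rising.
4. Restreak candidates on the selective agar they came from. Moving them to LB could eliminate real escapees.
5. Divide confirmed escapees by viable cells plated, separately for each medium. If none appear, give 3 divided by cells plated as the 95% upper bound, and plate enough to get that below your target.
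6. Report both sets of frequencies and strain ratios with confidence intervals, and rest your containment claim on the higher frequency.

If you cannot repeat the work, label the ratio as LB-only and state that it may not hold under osmoprotection. Don't simply multiply by ten. That rough figure rests on a few E. coli strains, and the media differ in nutrients too, so the osmotic explanation is unproven.

Keep the triple mutant even if the gap closes. Methionine in rich media represses metC, so the deletion may matter more where methionine is scarce. Test persistence separately wherever you intend to use the strain.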